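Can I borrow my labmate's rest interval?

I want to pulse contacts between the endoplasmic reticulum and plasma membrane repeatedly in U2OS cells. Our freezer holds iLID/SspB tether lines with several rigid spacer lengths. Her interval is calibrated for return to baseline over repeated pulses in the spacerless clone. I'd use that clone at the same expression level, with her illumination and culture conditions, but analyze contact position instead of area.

Yes. Borrowed timing becomes a problem when the construct changes. In U2OS cells, longer rigid spacers produce larger contacts that fade more slowly and leave more area at the end of imaging, so different constructs need their recovery compared at matched expression.

You are using the very clone she calibrated, with the same expression and stimulus. Analyzing position changes only what you do with the images afterward and cannot affect how the contacts dissolve. Use her interval as written and start your experiment.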